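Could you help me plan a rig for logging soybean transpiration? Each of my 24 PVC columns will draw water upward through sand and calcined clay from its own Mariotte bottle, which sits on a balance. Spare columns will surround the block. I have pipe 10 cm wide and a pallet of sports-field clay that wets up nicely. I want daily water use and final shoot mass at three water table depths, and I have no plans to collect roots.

Add polyethylene sleeves to your order. Although you will never slide the roots out, wick-watered soybean can grow stunted and shallow-rooted in bare PVC, and your balances would then record the water use of impaired plants, controls included. The cause is unknown and the evidence is limited to one system, so omit sleeves only if replicated lined and unlined columns match in shoot mass and rooting depth.

1. Blend 60% granitic sand with 40% calcined clay by volume. Grow soybean to maturity in a few sleeved columns first, since a clay that wets nicely can still spot leaves and kill plants. Change products if that happens.
2. Cap a lower pipe 40–60 cm tall, put 5 cm of gravel at its inlet, and fill it with mix. Attach a sight tube and the bottle.
3. Lay 36-µm nylon mesh on top and couple on a 50-cm rooting pipe.
4. Sleeve every rooting pipe, leaving the bottom open so that mix meets mesh, and tap as you fill. Include the surrounding spares, because undersized border plants cast less shade.
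5. Position the bottle's air inlet to hold the water table 2 cm below the mesh. Saturate from above and drain until moisture stabilizes, about four days.
6. Sow, cover until emergence, and mulch with 1 cm of gravel.
7. After establishment, lower the drought bottles. Choose depths from a plot of moisture against height above the water table. Expect a 30-cm drop to cost roughly half the shoot mass.
8. Count each gram lost from a bottle as one milliliter used, discarding about four days after each level change. Confirm that moisture profiles stay steady and that loss is negligible once shoots are cut.
9. Open a few controls to see how deep they rooted. If they are stunted, examine the sleeve and clay, then surface moisture. A dry top may call for shorter columns.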